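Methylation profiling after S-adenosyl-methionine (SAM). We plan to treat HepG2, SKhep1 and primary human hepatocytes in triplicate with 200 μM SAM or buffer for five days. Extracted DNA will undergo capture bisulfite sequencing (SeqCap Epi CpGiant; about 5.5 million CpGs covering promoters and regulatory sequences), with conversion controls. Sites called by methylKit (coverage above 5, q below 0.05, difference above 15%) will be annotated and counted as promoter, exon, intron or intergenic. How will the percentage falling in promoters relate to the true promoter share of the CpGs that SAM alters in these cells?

A misleading promoter percentage could emerge even with complete conversion, concordant triplicates and correct calls at every site. Those checks concern the CpGs that were sequenced, whereas the question also concerns those that were never captured.

The panel covers about 5.5 million of roughly 28 million human CpGs, deliberately favouring promoters and regulatory regions. The omitted four-fifths are largely intronic, intergenic and repetitive. Using buffer-treated cells on the same panel makes each site's comparison fair, but it cannot restore changes at missing sites.

The distortion is likely to be large. As a rough illustration, if the panel captures 70% of promoter CpGs and 14% of all others, promoter changes are five times as likely to be observed. A true promoter share of 10% would then appear as about 36%, with no preference of SAM for promoters required. For this bias to vanish, almost all SAM-responsive CpGs outside promoters would have to lie in the captured regions, which is implausible for a general methyl donor.

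The calling thresholds could pull the other way, since GC-rich promoters may receive poorer coverage and lose statistical power. That could offset part of the enrichment, but is unlikely to cancel a severalfold design bias. Many promoter islands also remain stably unmethylated, so promoters could look depleted relative to the panel while still being overrepresented relative to their true share of changes.

The observed percentage will therefore most likely overestimate the true promoter share, quite possibly severalfold, by an amount that may differ among the three cell types. It should be reported as the share of differential sites among captured, adequately covered CpGs. Promoter preference within that set can be assessed by dividing altered by tested CpGs in each category, ideally accounting for coverage and starting methylation. Estimating the genome-wide share requires whole-genome bisulfite sequencing or another representative sample of CpGs.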